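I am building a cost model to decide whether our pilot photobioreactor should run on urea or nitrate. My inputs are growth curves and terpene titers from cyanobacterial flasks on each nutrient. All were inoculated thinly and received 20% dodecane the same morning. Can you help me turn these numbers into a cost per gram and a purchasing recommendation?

Ordinarily you would divide cost by titer, but that could charge urea for avoidable solvent damage. Dodecane tolerated on nitrate can stunt dilute urea cultures, forfeiting more terpene than early capture saves. First rerun both media at equal nitrogen, in triplicate, with dodecane added immediately, after 72 hours or never. Growth relative to each medium's solvent-free control reveals any inhibition. Then cost each nutrient using its best total recovery per litre. The benefit of waiting is known from only one strain, and nitrate may still win.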